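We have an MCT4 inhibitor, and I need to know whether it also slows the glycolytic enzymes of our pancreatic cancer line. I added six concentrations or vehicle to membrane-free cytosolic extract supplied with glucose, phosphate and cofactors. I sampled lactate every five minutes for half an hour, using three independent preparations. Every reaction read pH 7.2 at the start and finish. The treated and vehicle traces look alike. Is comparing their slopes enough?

The usual approach is to read a drug's effect straight from lactate production, and with intact cells that can mislead. Partial transporter inhibition raises cytoplasmic lactate, which may push efflux back towards normal. A small drop in intracellular pH can also slow glycolysis and pass for an export bottleneck.

Your extract is membrane-free, however. Lactate has no barrier to accumulate behind, and the enzymes experience the pH you measured. Comparing slopes answers your question, and there is no permeability to measure.

1. Convert the signals to concentrations with lactate standards prepared in reaction buffer. Include a standard containing the highest drug concentration, as you would to exclude interference in any enzyme assay.

2. Plot lactate against time for each reaction. Choose an interval over which the traces are linear, and use it for all doses.

3. Fit a slope to each trace, subtract any drift in the blank, and divide by the protein concentration.

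4. Express each rate relative to vehicle from the same preparation. Average technical replicates first, so that the three preparations are your independent observations.

5. Plot relative rate against concentration with confidence intervals. Fit an inhibition curve only if there is a dose-dependent decline.

6. If the rates match and the intervals exclude a loss large enough to matter, report that the compound does not appreciably slow conversion of glucose to lactate in this extract over the tested range. If the intervals are wide, add preparations.

That completes the job. Should you later ask whether export limits glycolysis in living cells, bear in mind that results are mixed across lines and laboratories. You would check your own line by comparing sustained output with directly measured permeability while tracking intracellular pH. Your present conclusion needs none of that extra work.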